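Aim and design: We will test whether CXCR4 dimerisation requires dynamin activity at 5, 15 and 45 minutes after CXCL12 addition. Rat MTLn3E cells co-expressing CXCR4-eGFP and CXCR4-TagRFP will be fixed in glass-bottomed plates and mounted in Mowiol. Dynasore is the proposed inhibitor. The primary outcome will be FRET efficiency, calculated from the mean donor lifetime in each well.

Analysis and exclusions: Dynasore treatment adds fluorescence to both channels in this preparation and lowers the apparent donor lifetime by about two thirds, so routine analysis would report strong, spurious FRET.

Any substitute drug will first be compared with vehicle in fully processed cell-free, untransfected and donor-only wells. We will record lifetimes and raw two-channel intensities before fixation and after mounting. Added light or donor-only shortening will disqualify it.

The primary time course will omit dynasore and compare dynamin knockdown with control cells, after confirming that internalisation is blocked.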